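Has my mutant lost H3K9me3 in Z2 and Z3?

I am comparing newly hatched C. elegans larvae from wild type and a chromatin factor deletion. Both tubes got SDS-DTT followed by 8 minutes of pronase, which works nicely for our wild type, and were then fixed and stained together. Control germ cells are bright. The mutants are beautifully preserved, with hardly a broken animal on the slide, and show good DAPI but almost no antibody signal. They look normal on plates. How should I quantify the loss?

The telling detail is that hardly any mutants are broken. They may never have opened enough to admit antibody. DAPI is far smaller, so its entry does not settle the matter.

Strains with no known cuticle defect can differ widely in the pronase treatment they need. Some are ready at 7 minutes and others take 15–30. Giving both of yours longer could destroy the wild type, so repeat the preparation and time them separately.

After SDS-DTT and washing, add 100 µL of 15 mg/mL pronase E in egg buffer to similarly sized pellets at room temperature. Pass each suspension through a 25-gauge needle a few times per minute. Every few minutes, examine 1–2 µL under a dissecting microscope. As soon as fragments and dustlike single cells increase, stop that tube with 900 µL L-15 containing fetal bovine serum, then wash and fix.

Confirm that somatic nuclei stain before scoring Z2 and Z3. Occasionally a strain is still intact at 30 minutes. If yours is, a blank slide counts as a technical failure.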